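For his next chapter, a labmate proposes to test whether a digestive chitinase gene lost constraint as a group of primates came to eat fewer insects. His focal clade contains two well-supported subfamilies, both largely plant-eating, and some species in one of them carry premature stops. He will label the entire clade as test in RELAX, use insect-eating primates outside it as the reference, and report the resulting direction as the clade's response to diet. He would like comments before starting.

The alignment and reference suit the question, but one run cannot support the proposed conclusion. RELAX will fit the same K to both subfamilies, with a value above 1 indicating intensified selection and a value below 1 indicating relaxed selection. A clade can come out as intensified while one of its main branches is significantly relaxed. Were that to happen here, the chapter would deny the very loss of constraint it set out to find. Close kinship does not rule this out, and the uneven distribution of premature stops is a particular reason to check.

I recommend the following revision, which needs no new sequences.

He should name the two subfamilies as test groups in his analysis plan now, and keep the whole-clade run for comparison. He should then test the first subfamily against the insect-eating primates, with the second excluded from the reference, and repeat with their roles exchanged. The reference branches must be identical each time. Letting the sister subfamily into that set would change the baseline against which K is measured.

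After correcting the p-values for multiple testing, he should place the three estimates side by side. The decisive question is whether either subfamily shifts significantly in the direction opposite to the combined fit.

He should also draw the stops and any frameshifts on the tree, and read the estimates against that map. A pseudogene restricted to one species may produce no significant shift, while a subfamily with intact, expressed copies may still be relaxed. The map therefore cannot substitute for either run.

If both subfamilies point the same way, he can present the pooled K as intended. If they are significantly opposed, he should present two findings and abandon the claim of a common response. He should go ahead once the two subfamily runs are in the plan.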